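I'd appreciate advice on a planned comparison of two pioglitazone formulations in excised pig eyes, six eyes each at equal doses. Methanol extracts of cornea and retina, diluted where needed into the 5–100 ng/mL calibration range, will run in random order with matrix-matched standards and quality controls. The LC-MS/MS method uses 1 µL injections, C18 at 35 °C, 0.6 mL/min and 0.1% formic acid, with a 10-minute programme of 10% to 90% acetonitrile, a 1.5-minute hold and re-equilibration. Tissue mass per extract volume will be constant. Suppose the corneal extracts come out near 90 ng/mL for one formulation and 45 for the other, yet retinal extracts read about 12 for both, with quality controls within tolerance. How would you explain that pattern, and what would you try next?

My first question is whether the identical retinal readings could be an analytical floor. Carryover is conceivable with corneal and retinal samples interleaved, but producing 12 ng/mL would take about 13% of a preceding 90 ng/mL injection. It would also vary with injection order and spoil low quality controls. A background that large should likewise be obvious in the matrix-matched 5 ng/mL standard. I therefore believe the drug is really in the extracts.

Next I ask whether retina ought to follow cornea at all. Assuming topical dosing, the corneal figure includes drug retained in or on the tissue, which need not be free to travel onward. Little passes from the aqueous humour past the lens and through the vitreous, and an excised eye has no circulation to help. Diffusion through sclera and choroid is a more plausible route. One formulation could thus adhere to or partition into cornea twice as well, while both offer similar free drug concentrations to the sclera, particularly since pioglitazone is poorly soluble.

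The remaining risk is transfer during dosing or dissection. A reading of 12 ng/mL represents only tens of nanograms in a few millilitres, probably a tiny fraction of the dose. Runoff or wet instruments could supply that without affecting quality controls. I would expect such contamination to be erratic, so consistent values across eyes would count against it, but it deserves a direct check.

My likeliest reading is a real twofold difference in corneal retention, with no retinal advantage at this time point because delivery there is limited by a separate route. I would next compare dosing confined to the cornea with dosing confined to the sclera over several times, sampling aqueous humour, sclera, choroid, vitreous and retina. I would include eyes dosed and immediately rinsed and dissected. Retinal levels rising after scleral exposure would support this explanation, whereas 12 ng/mL at time zero would point to handling.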